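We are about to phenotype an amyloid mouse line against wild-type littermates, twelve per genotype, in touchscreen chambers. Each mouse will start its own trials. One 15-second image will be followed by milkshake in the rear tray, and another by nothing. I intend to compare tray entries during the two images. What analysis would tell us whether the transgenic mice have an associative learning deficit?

Above all, save the time of every tray entry and exit, so that you have more than counts. In rats learning food discriminations, some animals distinguish the cues in magazine time but not entries, while others do so in entries or latency and hardly at all in time. This happens even when they start their own trials. Your species and chambers differ, so find out whether it holds for your mice.

1. For each image presentation, before any milkshake arrives, extract entries, percent time in the tray and latency to enter. Assign 15 seconds when there is no visit.
2. Report all three by image and genotype, showing individual mice. Allow for the extra tests, and describe any conflict without picking the most favorable result.
3. Split late-training trials from a pilot or earlier cohort into odd and even sets. Calculate every mouse's image difference in each measure in both sets. If no disagreement repeats, keep entries as the primary outcome.
4. If some mice are flat on the same measure in both sets yet discriminate on another, build a supplementary score. Convert latency to 15 minus latency. Within each mouse, pooling both images, subtract each measure's mean and divide by its standard deviation.
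5. Average the three z-scores on each trial. Also run a principal component analysis for each mouse and take the first component, signed so that higher means more responding. Put the average in your analysis plan unless the component separates the images better relative to its trial-to-trial spread.
6. Test learning by a route that does not depend on tray visits, such as whether mice will make a new response to see the rewarded image.

It remains unknown whether the component can tell impaired learning from altered response style, so a genotype gap that survives or disappears in it decides neither. Book the additional test now, and make any claim of a deficit depend on it.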